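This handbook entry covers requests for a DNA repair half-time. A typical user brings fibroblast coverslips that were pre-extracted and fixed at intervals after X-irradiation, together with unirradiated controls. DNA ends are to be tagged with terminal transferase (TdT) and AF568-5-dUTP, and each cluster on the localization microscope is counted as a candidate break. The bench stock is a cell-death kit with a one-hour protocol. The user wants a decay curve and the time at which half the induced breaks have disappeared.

The curve depends on getting dye onto as many ends as possible, so replace the kit's reaction conditions. With excess natural dNTPs and only an hour, some ends probably acquire tails with no dye, because TdT appears to add the bulky nucleotide slowly. A constant fractional loss would cancel from a half-time, but constancy cannot be assumed, and sparse late counts can sink into background.

1. Wash the coverslips, and process all time points together so that batch differences do not resemble repair.
2. Prepare 100 µL of TdT buffer per coverslip with **50 µM AF568-5-dUTP, 10 µM total natural dNTPs** and about 4 µL of kit enzyme. Keeping the dye in excess gives each end a better chance of receiving one.
3. Incubate for **12 hours at 37 °C** to allow for slow incorporation. Use a dark, thoroughly humidified chamber to prevent bleaching and drying.
4. Wash three times in PBS to remove free dye, then block for 30 minutes before adding antibodies.
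5. Before committing the time course, run steps 2 to 4 on identically irradiated spares, varying dNTP concentration and time. The recipe rests on one laboratory's qualitative work, and reading 10 µM as the total is a starting assumption. Adopt conditions where background-subtracted counts plateau and a no-TdT control stays low.
6. Confirm that damage increases overlap with Ku or MRE11, since TdT also labels other 3′ ends. To allow for crowding, divide observed overlaps by the mean from about 20 random repositionings of one channel within each nucleus. A value of 1 represents chance.
7. Subtract the unirradiated count to isolate induced signal. If a single exponential describes the data, fit C(t) = C(0)exp(−kt) and report ln(2)/k. Call this the half-time of detected breaks, because absolute detection efficiency is unknown.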